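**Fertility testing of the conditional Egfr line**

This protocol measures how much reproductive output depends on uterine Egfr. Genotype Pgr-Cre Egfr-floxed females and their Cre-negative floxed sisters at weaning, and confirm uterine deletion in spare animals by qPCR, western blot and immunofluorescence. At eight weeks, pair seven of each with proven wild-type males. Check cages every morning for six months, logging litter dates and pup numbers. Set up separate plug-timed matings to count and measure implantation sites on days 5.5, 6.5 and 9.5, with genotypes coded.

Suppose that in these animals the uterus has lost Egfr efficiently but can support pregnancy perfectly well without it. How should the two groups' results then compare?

If the uterus manages without Egfr, any deficit would have to arise elsewhere, so I'll follow an egg through the other tissues where Pgr-Cre acts.

The follicle worries me first, because EGFR relays the LH surge to trigger oocyte maturation and cumulus expansion. But granulosa cells switch on Pgr only in response to that surge. Cre then has to be made, the gene excised, and the existing receptor lost. By then, hours of EGFR signalling have already occurred, and cumulus cells express little Pgr anyway. Each cycle recruits follicles that have not yet expressed Cre, so the problem should not accumulate over six months.

After ovulation, the corpus luteum may carry the deletion, and the embryo spends about three days in an oviduct that may also lack Egfr. To change the outcome, either tissue would have to depend on the receptor enough to lose embryos or drop progesterone below what pregnancy needs. Luteal support in mice rests chiefly on prolactin and then placental lactogens, while transport relies on cilia and muscle under steroid control. I can't exclude a contribution from EGFR, but I have no good reason to expect a large one. The embryo itself receives a wild-type allele from its father.

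I also note that the Cre knock-in replaces one Pgr allele, which the control sisters retain. Heterozygous females are normally fertile, so that should make little difference.

I therefore expect the groups to be essentially alike, with similar time to first litter, litter intervals, litter sizes and cumulative pups over six months. Implantation sites should match in number and size on days 5.5, 6.5 and 9.5, even though qPCR, blotting and staining confirm efficient deletion. Seven females per group could miss a subtle effect, but the result would show that uterine Egfr is not needed for broadly normal reproductive output.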